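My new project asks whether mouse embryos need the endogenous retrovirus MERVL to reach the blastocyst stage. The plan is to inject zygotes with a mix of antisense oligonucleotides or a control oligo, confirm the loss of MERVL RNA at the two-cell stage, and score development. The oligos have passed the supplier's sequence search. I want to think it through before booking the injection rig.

MERVL is the only family this plan measures, although early embryos express many retroelements. In human THP1 cells, at least one shRNA pool aimed at HML-2 also brings down other families, despite a clean sequence search. Nothing in that establishes the same for antisense oligos in embryos, but it is reason enough to check. Until I do, any arrest is an effect of the oligo treatment.

First, I'll choose about five other families expressed at the two-cell stage, using public RNA-seq data. This choice matters most, because a panel of close relatives could miss a broad decrease. I'll include distant ones, with IAP and LINE-1 as candidates.

Next, I'll align and cluster the sequences within each family and put primers in the least variable region of each cluster. I must confirm that none can amplify MERVL, or the intended knockdown would look like a loss of something else. Every sample gets a control without reverse transcriptase, since these elements are abundant in genomic DNA.

Then I'll run qPCR on the same cDNA that I use to validate the knockdown, comparing MERVL oligos with the control across three independent embryo collections. There is no stimulus here, but if we add one, I'll measure with and without it. I'll match embryos by stage, because retroelement expression changes quickly at this age.

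Before looking, I'll decide how large a drop would matter. If the confidence intervals exclude it, I can call the knockdown specific among these families. Wide intervals would leave the question unsettled.

If any family falls, I'll inject each oligo separately. Should one lower other families while an equally effective one leaves them alone, I'll replace the first. If the decreases remain, I'll describe development after knockdown of several families, without saying that MERVL itself is required.

I'll get the primers working first, then book three injection sessions.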